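Soft agar assays tell us whether cancer cells can grow without a surface to grip. But give a capable line several days in reduced serum, and it may form almost no colonies, even in fully supplemented agar. We don't know why. What looks like a fixed trait can depend on last week's feeding.

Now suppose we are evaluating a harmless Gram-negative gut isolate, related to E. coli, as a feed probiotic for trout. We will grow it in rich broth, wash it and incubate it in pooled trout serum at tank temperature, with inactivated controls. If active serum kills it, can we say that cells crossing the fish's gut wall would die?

Again, we are reading a trait after just one feeding history, whose effects may follow the cells into the assay. Broth corresponds to the earlier dish, and serum to the agar. Don't borrow the direction, though. Here generous feeding may be what lowers survival, making us too confident.

I say that because probiotic E. coli killed after LB can multiply in serum after M9 glucose, by an unknown mechanism. Its cells from mouse feces, on limited evidence, resemble the minimal-medium cultures. For trout this remains a suspicion, so check it. Grow one stock in rich broth and glucose minimal medium, match growth phase, and test both together. Judge by the higher survival and, where possible, confirm with uncultured cells from colonized fish.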